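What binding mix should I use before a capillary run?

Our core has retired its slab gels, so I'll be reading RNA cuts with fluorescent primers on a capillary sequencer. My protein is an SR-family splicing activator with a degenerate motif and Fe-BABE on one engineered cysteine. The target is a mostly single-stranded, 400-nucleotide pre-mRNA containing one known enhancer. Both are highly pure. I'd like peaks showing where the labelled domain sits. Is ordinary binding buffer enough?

Best answer: Try adding 9% splicing-competent nuclear extract, with 1 mM ATP and 20 mM creatine phosphate. In buffer alone, your activator can settle on many near-matches and cut there, and the sequencer will faithfully record that background. Extract does scavenge radicals, but its proteins probably block enough weak sites to leave you better off.

Use 0.1 µM RNA with 0.9 and 1.2 µM conjugate, even if less saturates pure RNA. Bind for 30–45 minutes at 30°C and chill. Cut for 10 minutes on ice with 5 mM fresh ascorbic acid and 0.025% H₂O₂, then stop with an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol.

Scale your traces to unchanging background peaks and divide by a trace from mock-conjugated cysteine-free protein in the same extract. Twofold or higher is strong, while 1.2–2 is weak and needs repeating.

The evidence is only qualitative and from one system, so spare some capillaries for buffer-only samples and keep whichever mix reproducibly gives higher ratios.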